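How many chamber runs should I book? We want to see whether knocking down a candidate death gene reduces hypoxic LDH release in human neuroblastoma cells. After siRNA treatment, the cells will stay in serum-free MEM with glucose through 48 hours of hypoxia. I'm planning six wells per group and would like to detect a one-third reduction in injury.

The number depends on how much injury your controls develop, and your plan leaves them resting. Cells with little work to fund may scarcely feel a cut in their energy supply. Serum-starved neuroblastoma cells can largely escape hypoxic damage, probably because glycolysis covers their reduced protein synthesis. You could be seeking a third of almost nothing, and wrongly clear the gene however many runs you book.

Return the cells to 10% serum promptly after transfection, let them resume growth, and keep that serum in the deoxygenated medium. Book a pilot first, since the finding comes from one line and other labs' results are mixed. Test control-transfected cells with and without serum, in hypoxia and normoxia, at 24, 48 and 72 hours. Repeat the condition giving clear, partial injury, and use its effect size and between-run variation to calculate your bookings.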